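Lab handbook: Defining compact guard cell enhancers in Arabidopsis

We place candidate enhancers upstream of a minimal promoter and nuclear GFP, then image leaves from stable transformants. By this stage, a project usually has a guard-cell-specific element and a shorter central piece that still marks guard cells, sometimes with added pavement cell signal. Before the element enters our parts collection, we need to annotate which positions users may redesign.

Never mark an end as editable just because expression survives its removal. Filling that position with other DNA produces different spacing and junctions, and may extinguish the reporter despite an untouched center.

1. Choose the smallest fragment that is still restricted to guard cells as the standard. Extend it past the conserved region, because working sequence can lie beyond an alignment's boundaries.

2. Score guard cells, pavement cells and mesophyll separately for all shortened versions, and test the center in both orientations. Guard cell signal may merely be part of general activity, so a dimmer or less selective piece is not equivalent to the standard.

3. Build six end variants: remove each end and both together, then make the same three changes with equal-length filler. This is the decisive step, because the two series can give opposite answers, including total silence with filler.

4. Assay each half of the center and a series of block mutations. Activating and repressing sequences can sit side by side and mask each other.

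5. Transfer revealing mutations into the standard, because their effects may differ there. Annotate a region as required or sufficient only in the setting where it was assayed.

6. Follow up conflicts with an unrelated filler and native pieces of intermediate size, since activity need not decline smoothly with length. A repressor site introduced by chance is a poorer explanation if separate, nonoverlapping replacements each turn GFP off. To exclude failed transformation or a bad insertion, examine several independent, marker-positive lines beside plants carrying the standard.

This precaution rests on limited animal reporter evidence. Its mechanism is unsettled, and that evidence does not tell us its frequency in plants or its relevance at native loci. Step 3 checks it for your own part. The risk is probably lower when the center alone matches the standard in both intensity and cell specificity.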